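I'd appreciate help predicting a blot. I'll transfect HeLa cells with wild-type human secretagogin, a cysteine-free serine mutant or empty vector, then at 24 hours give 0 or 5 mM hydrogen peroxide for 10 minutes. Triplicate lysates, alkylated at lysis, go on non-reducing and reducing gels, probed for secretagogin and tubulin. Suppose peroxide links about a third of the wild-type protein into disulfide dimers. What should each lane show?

Any endogenous secretagogin would carry cysteines and could add a dimer band to the mutant lanes. However, it is mainly a neuroendocrine protein, so HeLa should make little or none compared with transfected levels, and your empty-vector lanes would reveal it. The mutant also cannot form a disulfide with any partner, so I would not expect this to affect your comparison.

On the non-reducing gel, untreated wild type should run almost entirely as monomer at about 32 kDa. After peroxide, roughly a third of the signal should move to about 64 kDa, leaving two-thirds as monomer. Alkylation preserves that split by blocking thiol exchange after lysis. The mutant should show only monomer, with or without peroxide.

On the reducing gel, the dimer should collapse, so all wild-type and mutant lanes show a single 32 kDa band, with treated and untreated intensities matching for each construct. Empty-vector lanes should be essentially blank for secretagogin on both gels, and tubulin should appear at about 50–55 kDa throughout, with even loading on the reducing blot.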